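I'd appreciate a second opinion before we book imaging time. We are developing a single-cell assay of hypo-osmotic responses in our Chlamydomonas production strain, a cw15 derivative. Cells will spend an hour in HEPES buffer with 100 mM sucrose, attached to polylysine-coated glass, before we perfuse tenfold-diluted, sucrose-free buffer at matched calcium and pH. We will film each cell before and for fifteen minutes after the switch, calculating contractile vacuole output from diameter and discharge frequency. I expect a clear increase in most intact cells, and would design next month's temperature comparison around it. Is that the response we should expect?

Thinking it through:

How big is the osmotic step? The starting medium is about 110 to 130 mOsm, assuming ordinary HEPES concentrations. The final medium is only a few. I put the cytosol at roughly 150 to 200 mOsm. The inward gradient therefore rises from several tens to nearly the full internal value. That suggests about two to four times the water influx.

Could the sucrose hour shut the vacuoles down? That would worry me in a medium at or above the cell's own osmolarity. This one should remain below it. I expect slow cycling at baseline, with the machinery still working and room to speed up.

Will cells without a normal wall burst? Chlamydomonas relies on its contractile vacuoles to expel water, and cw15 strains grow routinely in dilute media. Can the pumps plausibly keep up? A cell eight micrometres across holds about 270 femtolitres. A vacuole two micrometres across holds about four. Two of those, each emptying every fifteen seconds, would clear over a tenth of the cell volume per minute. That is substantial capacity. Some fragile cells may lyse, but I don't expect that to dominate.

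Is fifteen minutes enough? Water entry changes as soon as the bath does. Cycles lasting tens of seconds give dozens of discharges per recording. Can imaging resolve the change? Volume goes as diameter cubed, so a ten percent diameter error becomes about thirty percent in volume. A doubling should still stand out across repeated cycles in the same cell. Measuring both size and frequency captures the response whichever one changes.

What else changes at the switch? Calcium and pH are matched, and the polylysine attachment is present throughout. None offers a strong competing explanation.

I expect a clear rise in vacuole output in most intact cells, with more confidence in the direction than the exact size. Book the imaging time and plan the temperature comparison around it.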